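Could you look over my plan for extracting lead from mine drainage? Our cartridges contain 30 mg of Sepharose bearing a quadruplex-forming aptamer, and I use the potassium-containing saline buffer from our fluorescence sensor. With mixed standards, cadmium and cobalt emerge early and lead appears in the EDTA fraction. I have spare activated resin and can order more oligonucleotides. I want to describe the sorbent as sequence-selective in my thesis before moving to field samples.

Order poly-T or an alternating guanine and thymine strand and couple it to the spare resin. Avoid a scrambled aptamer, which would keep adjacent guanines. Potassium saline can reject cadmium and cobalt while holding lead on unrelated DNA, so your clean separation does not yet establish sequence selectivity.

The main change is to replace the sensor buffer entirely with 5 mM MgCl₂ at pH 6.0, which suppresses that nonspecific retention. Simply including magnesium in a mixed buffer may fail.

Working at 4 °C, pass 5 mL through each cartridge, apply 30 ng of each metal in 1 mL of the same medium with its pH verified, and wash with another 5 mL. Then move to room temperature for three seven-minute soaks, each in 250 µL of 1 mM EDTA at pH 6.0.

Assay every fraction. Your claim is supported if eluted lead is near 80% for the aptamer and 10% for the control, with the competitors still removed. Extend the wash if the control stays high. Check the drainage for copper, which coelutes.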